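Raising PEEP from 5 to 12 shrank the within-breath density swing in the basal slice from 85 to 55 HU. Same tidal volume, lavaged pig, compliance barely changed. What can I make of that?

The smaller swing could simply reflect a more inflated lung, so on its own it doesn't show less tidal recruitment. The same added gas changes density less when there's already more air present. For equal gas delivery per gram, the swing scales roughly with density squared, so a shift in mean from -500 to -600 HU would take 85 to about 55.

Less opening and closing is also plausible after lavage, as is redistribution of the breath away from that slice. Unchanged compliance doesn't settle it, because recruitment and overdistension can cancel. PEEP also pushes the lung caudally, so you may be imaging different tissue. Each inspiration can also bring in denser lung from nearer the hila, making both swings a little low, though that's unlikely to explain a 30 HU difference. This gradient isn't present in every pig model, so check adjacent slices at each PEEP.

I'd first match vessel landmarks between PEEP levels, then divide each swing by (1000 + inspiratory HU), which estimates fractional expansion. Multiplying that by 1000/(1000 + expiratory HU) gives gas gained per gram. If this is similar at both levels, baseline inflation explains the result.

Next compare nonaerated mass (-100 to +100 HU) at both ends of the breath. A smaller tidal difference at PEEP 12, concentrated dorsally, supports reduced tidal recruitment, while more ventral lung below -900 HU suggests overdistension. Next time, add whole-lung scans at both phases and return to PEEP 5 to check for drift.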